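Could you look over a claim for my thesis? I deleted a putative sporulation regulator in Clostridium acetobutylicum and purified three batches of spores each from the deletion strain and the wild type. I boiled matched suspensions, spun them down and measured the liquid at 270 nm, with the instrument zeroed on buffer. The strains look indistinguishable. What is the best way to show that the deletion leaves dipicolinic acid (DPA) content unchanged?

Most people would compare those readings statistically, but replicates can all share one bias. Spores nearly devoid of DPA can shed enough other UV-absorbing material to read high without heating. Whether your species does this needs checking.

Split every batch, boil half for an hour and leave half at 37°C. Pellet, then report both A270 values and their difference. A high unheated value that barely rises undermines your claim. Confirm by measuring terbium fluorescence in both supernatants (excitation 270 nm, emission 545 nm) against DPA standards, and trust that result provided added DPA is recovered.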